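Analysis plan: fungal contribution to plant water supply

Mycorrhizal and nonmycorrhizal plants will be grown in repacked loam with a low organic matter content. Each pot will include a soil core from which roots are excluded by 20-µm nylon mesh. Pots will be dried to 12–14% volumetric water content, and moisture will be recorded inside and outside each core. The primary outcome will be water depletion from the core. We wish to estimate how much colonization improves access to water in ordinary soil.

The treatment difference alone will not answer this question. Although quartz sand at about 11–12% transmits water freely across such mesh, drying loam does not, even when packed against both faces. Fungus-free cores can remain roughly four to five percentage points wetter than their pots. Greater depletion with colonization may therefore represent flow that would occur anyway in undivided soil.

1. We will pack replicate fungus-free calibration cores with and without mesh at mid-height, placing tensiometers 1.25 cm above and below that level.

2. We will dry them at similar evaporation rates across the experimental moisture range. A greater potential difference with mesh will indicate a barrier. Values drier than tensiometer failure, around −80 to −150 kPa, will be marked as extrapolated.

3. Using the retention curve, we will convert the lower tensiometer readings into predicted core water contents, with and without mesh, at each treatment's own pot moisture. Both treatments will be compared with both predictions. Agreement between controls and the prediction with mesh will show that the calibration is working.

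4. Because mesh might also conceal benefits from altered soil structure, we will remove it from intact colonized and control cores, resaturate them, and measure retention and conductivity by evaporation over 12–15 days. Hyphal decay during this period could mask an effect. We will compare cores at equal water content and at equal potential, since an advantage seen only at equal water content probably reflects greater earlier drying.

A match between colonized cores and the prediction without mesh will neither prove restored flow nor exclude a further benefit. Larger mycorrhizal plants draw more water, and the calibration uses different equipment.

If mesh has no effect, we will omit the correction within the measured range. If it has one, we will report depletion against both baselines and will not assign the entire treatment difference to a benefit in undivided soil.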